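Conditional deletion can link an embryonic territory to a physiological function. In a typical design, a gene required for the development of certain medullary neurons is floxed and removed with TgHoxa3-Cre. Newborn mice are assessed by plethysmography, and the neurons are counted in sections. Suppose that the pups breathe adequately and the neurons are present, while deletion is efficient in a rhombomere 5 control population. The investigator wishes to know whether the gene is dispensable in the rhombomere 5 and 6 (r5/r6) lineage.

A deletion tests only the cells in which it occurs. TgHoxa3-Cre leaves the gene intact in caudal r6, so neurons from that region can develop normally and sustain function. An r5 control cannot expose this regional omission. The decisive experiment is to delete the same allele with MafB-Cre, which acts throughout r5 and r6. Because the phenotype may be far more severe, including death soon after birth, arrange to observe deliveries and define humane endpoints.

1. Establish separate reporter crosses for MafB-Cre, TgHoxa3-Cre and Egr2-Cre, which marks r3 and r5. Use one reporter throughout, preferably nuclear.

2. Map recombination in embryos of equal stage during neuronal specification, for example at E11.5. Measure each caudal limit from the r5/r6 border defined by Egr2-Cre. Proximity to the otic vesicle is insufficient evidence of completeness.

3. Calculate a labeling fraction for each animal and driver as the number of cells positive for both reporter and population marker, divided by the number positive for the marker.

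4. Generate mutants with each driver where possible, and compare neuron counts and breathing with littermate controls. Labeling and loss under all three drivers indicate r5 origin. The same findings under MafB-Cre and TgHoxa3-Cre alone indicate rostral r6, and findings confined to MafB-Cre suggest caudal r6. Incomplete labeling may reflect mosaicism or more than one origin. Neurons left unlabeled by a verified MafB-Cre probably arise elsewhere.

5. Examine older tissue for Cre expression. MafB is present in microglia and some differentiated neurons, where deletion need not reflect segmental ancestry.

The evidence behind this scheme is limited, and caudal r6 is identified mainly by subtraction. Boundaries may also vary with reporter and genetic background, making the mapping step necessary in each colony. When TgHoxa3-Cre is the sole line available, a defect remains informative, but a normal outcome should be reported as applying to r5 and rostral r6, with caudal r6 unexamined.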